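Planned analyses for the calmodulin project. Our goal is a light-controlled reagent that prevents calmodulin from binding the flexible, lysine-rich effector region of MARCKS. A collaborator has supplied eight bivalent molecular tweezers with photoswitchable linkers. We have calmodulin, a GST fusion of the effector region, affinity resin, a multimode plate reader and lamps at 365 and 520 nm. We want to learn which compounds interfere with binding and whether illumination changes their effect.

The primary outcome will be the fold change in apparent KD, measured by anisotropy. Glutathione Sepharose can capture such tweezers, so a bead assay could return false negatives and select for low stickiness.

Labelled effector peptide, initially 50 nM, will first be incubated with 20 µM compound in calcium-containing HEPES buffer. Timing will be fixed and drift monitored, and calmodulin will come last because tight complexes can resist displacement. The calmodulin stock will carry the same peptide and compound concentrations. Samples irradiated at 520 nm (E) and 365 nm (Z) will be titrated separately.

We will fit anisotropy as r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), where r0 and rmax are the endpoints, F and x are total peptide and calmodulin, and S = F + x + KD. Each KD will be divided by the solvent value. The largest reproducible ratio advances, and unresolved compounds share a rank.

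We will also check total intensity, free dye and aggregation. The approach rests on one protein pair and may miss isomer effects, so leads will be retested with full-length MARCKS.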